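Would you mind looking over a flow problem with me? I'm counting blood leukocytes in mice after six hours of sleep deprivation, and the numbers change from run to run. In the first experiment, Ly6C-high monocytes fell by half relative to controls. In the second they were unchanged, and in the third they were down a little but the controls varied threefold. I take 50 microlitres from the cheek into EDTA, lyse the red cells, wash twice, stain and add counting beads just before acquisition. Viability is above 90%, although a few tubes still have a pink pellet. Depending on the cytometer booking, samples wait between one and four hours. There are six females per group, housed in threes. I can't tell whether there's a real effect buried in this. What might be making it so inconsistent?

My best bet is variable cell loss during lysis and washing, which beads added at the end can't correct. Switch to a no-wash method: stain 50 microlitres of well-mixed, clot-free blood with Fc block and antibodies for 20 minutes, add 1 mL of fixing lysis buffer for 15 minutes, then reverse-pipette vortexed beads. Threshold on CD45, checking that the beads still register, and collect at least 1,000 beads.

Next is the wait, since unfixed monocytes stick to tubes and lose CD115 even while viable. Keep blood cold, stain within 30 minutes and alternate groups on the cytometer. The pink pellets suggest incomplete lysis, so use fresh buffer at room temperature.

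Sampling matters too, because counts shift with time of day and handling stress. Bleed both groups at the same zeitgeber time, within two minutes of touching the cage. With only two cages per group, cage effects could also mimic a result.

For a quick check, see whether monocytes as a percentage of CD45 cells are steadier in your existing files, which would implicate cell loss. Then split pooled blood into triplicates, washed or unwashed, processed immediately or after four hours. Aim for a CV under 10 to 15%. If that fails, multiply flow percentages by haematology analyser counts.

The effect remains unproven, so repeat with at least four cages per group. Short fasts also lower blood monocytes, and mice kept awake can lose weight despite free chow. This may not hold in every lab or in females, so check intake and weight against the same time on two baseline days. If weight falls, add a group fasted to a similar loss but allowed to sleep.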